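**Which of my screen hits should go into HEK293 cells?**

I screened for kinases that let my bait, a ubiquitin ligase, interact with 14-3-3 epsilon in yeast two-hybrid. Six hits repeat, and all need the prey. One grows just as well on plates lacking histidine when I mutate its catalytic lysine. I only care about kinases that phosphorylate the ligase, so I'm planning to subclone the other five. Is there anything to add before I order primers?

**Best answer:** Subclone all six. The sixth might tether your ligase to 14-3-3 and phosphorylate it too. Tethering alone can give full growth, so your plates leave phosphorylation undetermined.

Transfect the ligase with active kinase, dead kinase or empty vector, confirming similar expression. Measure phosphoprotein stain over total protein on the immunoprecipitated ligase, then bound over input ligase in a recombinant 14-3-3 pull-down. Pursue any kinase whose active version beats both controls in both assays beyond replicate scatter, even if its mutant grew in yeast.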